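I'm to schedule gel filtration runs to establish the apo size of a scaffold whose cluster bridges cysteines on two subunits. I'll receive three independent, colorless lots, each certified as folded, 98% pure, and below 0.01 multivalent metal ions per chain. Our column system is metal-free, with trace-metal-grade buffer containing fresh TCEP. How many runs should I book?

Oxidized cysteines would be the standard worry, but the TCEP deals with those. I also have to ask whether my unloaded material has acquired a stand-in for its ligand, since it would then behave as if already loaded. Such scaffolds can purify as dimers, probably joined by an invisible stray metal, which doubles their apparent apo size.

That requires at least one ion for every two chains. These lots have under one per hundred, enough to pair no more than 2% of the protein, and the system won't supply the remainder. Metal therefore can't account for the main peak, wherever it elutes.

I'll run each lot as supplied at two concentrations, to look for ordinary self-association, and book six runs plus calibration.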